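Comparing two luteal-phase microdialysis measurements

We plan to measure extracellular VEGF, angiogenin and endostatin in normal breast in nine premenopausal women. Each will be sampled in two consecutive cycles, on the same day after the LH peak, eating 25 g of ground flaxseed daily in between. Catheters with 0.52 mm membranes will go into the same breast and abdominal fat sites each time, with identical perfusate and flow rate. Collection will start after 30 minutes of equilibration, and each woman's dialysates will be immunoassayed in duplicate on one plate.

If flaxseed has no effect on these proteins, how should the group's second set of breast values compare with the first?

The second set should be about the same as the first, with no systematic rise or fall in VEGF, angiogenin or endostatin. Individual women will go up or down, sometimes appreciably, but the paired differences should scatter around zero.

The design matches the main things that move these readings. Sampling on the same day after the LH peak gives a comparable hormonal background, and each woman serves as her own control. Using the same membrane, perfusate and flow rate keeps recovery comparable, so although dialysate contains only a fraction of the tissue concentration, that fraction should be similar on average at both visits. Running each woman's samples on one plate removes between-plate variation from her comparison.

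Returning to the same site deserves a thought, because these proteins take part in wound repair. For the first insertion to bias the second measurement, it would have to leave active healing or substantial scarring along much of the new membrane about four weeks later. A catheter this fine leaves a track only around a millimetre wide, and the angiogenic response to such a small injury should largely have subsided within a couple of weeks. The second catheter is also very unlikely to follow exactly the same track, so it will mostly sample undisturbed tissue. The fresh insertion does cause some local protein release, which may outlast the 30-minute equilibration, but this happens on the same schedule at both visits and should not favour either one.

With nine women, the group averages will not match exactly, because of ordinary variation between cycles and between catheters. Analyse each protein as paired second-to-first ratios. If flaxseed does nothing, expect these to centre near 1, with confidence intervals that usually include 1.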